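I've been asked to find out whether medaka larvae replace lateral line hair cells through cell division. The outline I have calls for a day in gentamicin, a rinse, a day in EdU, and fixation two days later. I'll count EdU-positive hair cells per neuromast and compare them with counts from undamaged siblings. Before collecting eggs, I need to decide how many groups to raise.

The EdU arrives only after a whole day of drug treatment. In larval zebrafish, bench experience is that this order can miss part or all of the rise in labeled hair cells, even while the neuromasts grow them back. I don't know whether medaka behave that way, so I'll test the timing before trusting a negative answer.

That means four wild-type groups. One treated group gets EdU during its 24 hours in gentamicin, another gets 24 hours of EdU from washout, and each has untreated siblings labeled over the same hours. Every pulse is followed by 48 hours in plain medium. I also need total hair cell counts at washout and after recovery, which measure regrowth without relying on the label.

If just one window gives treated larvae more labeled hair cells than their controls, I'll adopt it. If both do, my labeling will span both. If neither does, I'll verify killing, regrowth and EdU detection. I'll collect enough eggs for about ten larvae per group at each fixation.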